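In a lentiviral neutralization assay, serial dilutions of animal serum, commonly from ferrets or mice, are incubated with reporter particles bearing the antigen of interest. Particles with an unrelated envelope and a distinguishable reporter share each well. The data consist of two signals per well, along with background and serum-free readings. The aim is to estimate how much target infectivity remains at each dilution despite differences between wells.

Let w represent a well's shared effects, such as cell number. After background subtraction, the target signal is A × w × t, and the companion signal is B × w × s. Here A and B are serum-free yields, while t and s are the fractions escaping neutralization.

Dividing the signals cancels w. Scaling by the serum-free ratio A/B leaves:

apparent infectivity = t/s.

Everything thus depends on serum sparing the companion. The customary envelope, VSV-G, can fail this condition in ferret serum, even following heat inactivation and receptor-destroying enzyme. If t were 0.3 and s were 0.5, the estimate would be 0.6, understating neutralization. Since s can recover with dilution, a constant correction will not work.

The ratio cannot reveal s, so measure it separately for each species. Across the full dilution series of several immune and pre-immune sera, calculate s = (companion signal − background) / (serum-free companion signal − background). Require trend-free values within serum-free scatter of one.

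Begin with the modified RD114 envelope RdPro for ferrets, and either envelope for mice. These starting choices rest on few observations, so they need this check too.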